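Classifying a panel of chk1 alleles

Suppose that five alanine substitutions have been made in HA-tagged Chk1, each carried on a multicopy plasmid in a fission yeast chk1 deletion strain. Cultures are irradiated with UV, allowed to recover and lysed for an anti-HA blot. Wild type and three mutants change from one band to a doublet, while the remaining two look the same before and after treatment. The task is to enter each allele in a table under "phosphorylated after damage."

Three entries can be marked "yes," but the other two must wait. Multicopy expression lowers the proportion of Chk1 in the upper band, and a substitution may lower it until the band disappears from view although phosphorylation continues. A wild-type doublet gives no assurance that a weaker response would show.

To decide, immunoprecipitate Chk1 with mouse anti-HA from 10 mg of extract, prepared cold with phosphatase and protease inhibitors. Process untreated and irradiated samples of both mutants, wild type, S345A and empty vector. Divide each eluate between two 8% gels. Probe one blot for phospho-S345 and the other with rabbit anti-HA to assess recovery.

Even a faint band earns a "yes" if damage reproducibly induces it. If there is none, write "no detectable S345 phosphorylation," provided that recovery resembles wild type, wild type responds and the negative controls are blank. Otherwise, leave the entry unresolved.

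Support for this procedure is limited, and the benefits of enrichment and the phospho-specific antibody have not been separated, so use both. It gives no information about other sites.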